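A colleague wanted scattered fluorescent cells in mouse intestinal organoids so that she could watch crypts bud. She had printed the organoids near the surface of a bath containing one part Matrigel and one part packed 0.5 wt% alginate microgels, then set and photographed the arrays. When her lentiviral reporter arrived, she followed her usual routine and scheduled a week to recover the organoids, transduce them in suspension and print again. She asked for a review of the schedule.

Half of her bath is dilute alginate microgel slurry, and that changes what can be delivered after setting. Recovery makes sense for pure Matrigel, which admits almost no transduction. The 1:1 composite largely loses this barrier, even though Matrigel fills its gaps and ordinary alginate has a tight mesh. Her schedule may sacrifice the mapped positions needlessly.

She should first add vector to the medium over a few spare arrays, varying dose and exposure. Pure Matrigel, suspension-transduced and vector-free controls belong alongside them. After a few days, she should count positive organoids and labeled cells within each, noting depth. Roughly 80–90% positive organoids is a reasonable starting expectation, but it comes from breast cancer organoids with one reporter, so her pilot must establish the intestinal value.

If only suspension labeling works, she should examine dose, depth and microgel preparation. Extra alginate is a poor remedy because it makes crypts shorter and wider. Since scattered labeled cells suit her purpose, she has no need to select a uniformly fluorescent line.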